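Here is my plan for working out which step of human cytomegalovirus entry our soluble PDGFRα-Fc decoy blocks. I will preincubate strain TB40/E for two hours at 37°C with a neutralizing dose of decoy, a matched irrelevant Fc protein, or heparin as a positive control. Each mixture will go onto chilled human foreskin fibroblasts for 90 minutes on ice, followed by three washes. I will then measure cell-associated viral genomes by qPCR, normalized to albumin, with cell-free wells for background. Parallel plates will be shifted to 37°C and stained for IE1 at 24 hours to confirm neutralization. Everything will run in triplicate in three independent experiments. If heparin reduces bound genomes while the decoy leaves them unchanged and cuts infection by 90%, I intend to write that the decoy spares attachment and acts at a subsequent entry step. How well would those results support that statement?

The statement depends on whether binding on ice captures everything you mean by attachment. Cytomegalovirus first tethers to heparan sulfate and then binds more firmly to protein receptors. Cold incubation may mostly report the tethering, and your heparin control validates only that stage. The decoy, however, targets a receptor binding complex. It could leave tethering intact while preventing the firm hold that keeps virions on cells at 37°C, giving exactly the unchanged genome counts and reduced IE1 you describe.

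Those results would justify writing that binding on ice was not reduced, with stable attachment untested. Before claiming more, add the same mixtures directly to cells at 37°C, wash after a short incubation, and count all particles per cell, both surface and internal. Score penetration separately, using capsid and envelope labels to identify capsids that have lost their envelope. Fewer particles per cell would suggest impaired attachment, possibly alongside a later block. Normal numbers with a lower penetrated fraction would support your sentence.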